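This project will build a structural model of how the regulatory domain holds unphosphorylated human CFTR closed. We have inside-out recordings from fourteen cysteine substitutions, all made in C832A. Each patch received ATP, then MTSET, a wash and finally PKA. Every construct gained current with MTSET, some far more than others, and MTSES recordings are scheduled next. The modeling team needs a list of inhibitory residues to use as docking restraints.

Admit a position as a candidate restraint only if its MTSET response significantly exceeds that of C832A itself. The parent retains native cysteines, and cytoplasmic MTSET can raise its current two- to threefold with or without PKA. The rise before PKA survives washing. Accepting every lasting increase could therefore force the model to satisfy fourteen restraints, many of them meaningless.

1. Obtain parent recordings under the same protocol as the mutants. Record for at least three minutes in 1 mM ATP, apply 50 µM MTSET to a plateau, and check whether more adds anything. Wash with ATP present, then add 75 nM PKA and record the plateau.
2. Subtract leak and calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA). Report both, since small baselines make F noisy, while general potentiation should roughly cancel in A.
3. Test each mutant's F against the parent's. Responsive positions can reach roughly ten- to twentyfold, although that is a guide and not a cutoff.
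4. In fresh patches, give MTSET after PKA. An excess over the parent that appears only before phosphorylation supports relief of inhibition, without excluding direct stimulation.
5. Test alanine and lysine substitutions for PKA-independent activity. Alanine probes the native side chain, while lysine mimics the adduct without proving that charge matters. Reserve side-chain restraints for positions supported by alanine, because an adduct may merely disturb its neighbors.

Cancel the MTSES series. Just 50 µM inhibits this background strongly and irreversibly, which makes normalization unreliable. Aspartate or glutamate substitutions can address negative charge, with their own validation.

Evidence for these background effects is limited, and laboratories disagree. Remeasure both on the parent before releasing any restraints to the modelers.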